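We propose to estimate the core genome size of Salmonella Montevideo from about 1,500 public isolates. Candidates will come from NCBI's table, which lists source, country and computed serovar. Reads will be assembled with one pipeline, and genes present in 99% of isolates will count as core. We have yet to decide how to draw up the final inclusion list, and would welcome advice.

Review: The population here would be defined by an inherited software call. Those calls can change when the program is run again elsewhere, and when they change together they may reveal a distinct group. Even a few percent of another serovar would push genes that it lacks below your threshold, shrinking the apparent core.

NCBI's call is not interchangeable with a local SeqSero2 run. Around one in twenty can differ, though nobody knows why or whether Montevideo behaves that way. Run SeqSero2, bettercallsal and SISTR on every candidate, remove probable mixtures, and sort conflicts by antigen. Build a tree of each disputed locus (fliC, fljB or rfb) with confirmed references, then cluster cgMLST profiles and gene content separately. Drop a group when local calls, tree and clusters agree against the table, even if SISTR's cgMLST label, which merely names the nearest reference, still says Montevideo.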